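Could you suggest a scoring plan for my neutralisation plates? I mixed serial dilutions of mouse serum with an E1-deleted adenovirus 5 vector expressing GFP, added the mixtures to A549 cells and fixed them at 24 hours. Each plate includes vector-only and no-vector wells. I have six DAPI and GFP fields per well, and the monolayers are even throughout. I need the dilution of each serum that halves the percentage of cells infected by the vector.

Score the percentage of nuclei that belong to GFP-positive cells. That readout becomes misleading when a virus fuses and kills cells, because dying syncytia can lose GFP while staying attached, and they then have to be found as clusters of nuclei. Your E1-deleted vector does not fuse A549 cells or run a lytic cycle in them at ordinary doses, so the usual count is appropriate.

1. Segment the DAPI nuclei and measure GFP in a small region covering and surrounding each one.
2. Set the positive threshold from the no-vector wells and apply it across the plate.
3. Pool the six fields, then divide positive cells by total nuclei for each well.
4. Calculate percent neutralisation as 100 × (vector-only − serum well) / (vector-only − no-vector), using control means from the same plate.
5. Fit neutralisation against log dilution and read off the 50% point.

Keep total nuclei beside each result, so that any toxicity from the most concentrated serum is visible.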